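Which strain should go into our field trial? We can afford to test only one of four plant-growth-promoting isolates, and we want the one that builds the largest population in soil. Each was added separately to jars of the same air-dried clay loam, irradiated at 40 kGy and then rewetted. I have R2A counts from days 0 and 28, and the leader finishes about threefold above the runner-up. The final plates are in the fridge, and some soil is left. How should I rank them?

The usual approach is to rank the final totals, but that assumes every colony belongs to the isolate you added. Dry soil can retain living bacteria after 40 kGy, and four moist weeks give a handful of them time to reach millions per gram. Your leader could simply have shared its jars with more survivors.

Sort the colonies on each saved plate by type, count the types and test several of each by strain-specific PCR. Pink colonies hint at Deinococcus, but color proves nothing. For every jar, multiply the total per gram of dry soil, N, by the confirmed fraction, f. Rank on fN, allowing for variation among replicates. Net doublings are log2(fN/N0), where N0 is the isolate's day-zero count.

Meanwhile, rewet replicate portions of leftover soil without inoculum and plate them at intervals through day 28. Keep those plates a week or longer and note the detection limit. There is little evidence on how often irradiation fails, so your own batch must settle it.

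Blank controls and confirmed colonies let your ranking stand. If survivors appear, they may also have suppressed the isolates unequally, so repeat in autoclaved, retested soil before choosing.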